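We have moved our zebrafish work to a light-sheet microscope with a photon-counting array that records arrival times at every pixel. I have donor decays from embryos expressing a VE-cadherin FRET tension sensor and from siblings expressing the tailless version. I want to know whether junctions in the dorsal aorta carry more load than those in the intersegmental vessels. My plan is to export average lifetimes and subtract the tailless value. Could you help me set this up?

Hold off on subtracting until you have tested that zero. Tailless controls usually show more FRET, and so shorter lifetimes, but truncation does not guarantee this on any microscope. The order can reverse, although the embryo evidence is limited to two mouse nuclear envelope sensors.

Refit first, because the exported average includes fast decay that is probably autofluorescence. Fit each whole field with two exponentials convolved with your instrument response, using Poisson maximum likelihood, and drop the second if unsupported. Fix the fast lifetime and response, fit each junction's pooled photons, and keep only the slower lifetime. Trim late background with one automatic goodness-of-fit rule.

Then make four checks:

1. A donor-only construct should read longest. It defines zero FRET only.
2. The tailless protein should sit at junctions. Tailless VE-cadherin often mislocalises.
3. Its mean should be below the sensor's and alike in both vessel types.
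4. Rho-kinase inhibition should move the sensor towards it relative to vehicle, at least partway.

If these hold, use your baseline. Either way, compare vessels within the force-responsive, full-length sensor, with embryos as replicates.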